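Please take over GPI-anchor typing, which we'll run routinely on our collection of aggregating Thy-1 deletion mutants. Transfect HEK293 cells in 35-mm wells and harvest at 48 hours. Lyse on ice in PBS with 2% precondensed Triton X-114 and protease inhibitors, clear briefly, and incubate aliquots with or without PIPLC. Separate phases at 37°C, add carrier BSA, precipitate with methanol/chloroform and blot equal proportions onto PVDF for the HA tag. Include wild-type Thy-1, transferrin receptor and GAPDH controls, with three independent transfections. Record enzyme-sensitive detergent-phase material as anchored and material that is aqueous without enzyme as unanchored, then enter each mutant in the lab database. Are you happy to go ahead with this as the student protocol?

Phase separation can only classify protein that reaches it, which matters for mutants known to aggregate. The later steps look sound. Carrier BSA supports precipitation from dilute fractions, methanol/chloroform removes detergent, and equal proportions keep the phases comparable. Transferrin receptor and GAPDH report on separation, while wild-type Thy-1 shows that PIPLC is active.

The clearing spin is less well covered. Aggregates can pellet from cold lysate, and GPI-anchored proteins can also remain in membranes that resist cold detergent. A mutant could be mostly anchored and insoluble, leaving a small soluble pool that never received an anchor. That pool would be aqueous without enzyme, and the mutant would be recorded as unanchored. All three controls could look perfect because none shares its aggregation behavior. A brief spin may spare small oligomers, but it will remove large aggregates.

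Aggregation can also distort the behavior of what remains. Exposed hydrophobic surfaces or sedimentation can place unanchored protein in the detergent phase, although requiring enzyme sensitivity largely guards against that false positive. Conversely, an anchor buried within an aggregate may escape PIPLC or fail to draw the protein into detergent. Neither resistance nor aqueous partitioning then proves that the anchor is absent.

The protocol should go ahead with two changes. First, blot matched proportions of uncleared lysate and the SDS-solubilized clearing pellet beside the phases, so that each call states how much of the mutant it represents. Second, hold any mutant that is substantially pelleted, enzyme-resistant or apparently unanchored as unresolved until it has been retested after denaturation. For that test, heat whole lysate in SDS and dilute it into a large excess of Triton X-114 before digestion, processing wild-type Thy-1 identically to confirm that cleavage and partitioning still work. The size of the loss is uncertain, but the risk of systematically wrong database entries is considerable for this collection.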